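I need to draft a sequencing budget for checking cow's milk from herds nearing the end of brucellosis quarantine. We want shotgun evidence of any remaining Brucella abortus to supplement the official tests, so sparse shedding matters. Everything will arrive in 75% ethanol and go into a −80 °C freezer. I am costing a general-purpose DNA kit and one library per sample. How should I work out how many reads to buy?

The number depends heavily on how much bovine DNA reaches the library. With a general-purpose kit, even an expensive run can leave sparse Brucella unseen. Cost in HostZERO host depletion instead. It supports detection at a few tens of B. abortus cells per mL in cow's milk, including milk preserved your way.

Allow for containment through inactivation. Each preparation starts with 1 mL of milk equivalent, pelleted at 16,000 × g and resuspended in 200 µL of PBS, and continues through the kit with 3 minutes at 50 Hz in a precooled bead mill.

The known enrichment, about one to three orders of magnitude, applies to raw milk, so obtain your own read fraction. Sequence depleted positive controls, stored like the samples, at the lowest concentration you must detect. Then calculate reads per sample as the required Brucella reads divided by their observed fraction, adding a margin for variation.

Include libraries for negative milk and reagent blanks, since users find that kit DNA can masquerade as extra Pseudomonadaceae. Other organisms would need separate pilots. Fund the small calibration run first, and buy the main run on that basis.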